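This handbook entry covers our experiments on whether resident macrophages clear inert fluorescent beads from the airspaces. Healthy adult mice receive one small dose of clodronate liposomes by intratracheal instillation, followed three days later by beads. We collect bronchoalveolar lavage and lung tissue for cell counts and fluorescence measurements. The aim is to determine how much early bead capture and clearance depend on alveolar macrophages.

The delivery route determines how widely depletion must be checked. After intraperitoneal injection, even a small dose passes through lymph into blood and destroys most Kupffer cells, whose replacements later disguise the loss. Here, the dose enters healthy airways. Liposomes do not appreciably cross an intact alveolar barrier, so standard verification within the lung is sufficient, and a liver replacement time course is unnecessary.

1. Randomize mice to clodronate liposomes, PBS liposomes or PBS alone, using the same approved instillation volume. The two controls reveal whether liposome uptake itself changes how macrophages handle beads.

2. Bring the suspension to room temperature and mix it gently before each dose. Liposomes settle, and an unmixed tube gives uneven depletion.

3. Sample a separate set of mice on the day beads would be given. Count live CD45-positive, CD11c-positive, Siglec-F-positive cells in lavage and digested lung. Use absolute numbers, because incoming cells can lower the macrophage percentage without any macrophage loss.

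4. Count Ly6G-positive neutrophils in those samples. Instillation and macrophage death can attract them, and they also take up particles.

5. Give the remaining mice equal doses from one bead batch. Collect some lungs from each group immediately, so that differences in delivery are not mistaken for differences in clearance.

6. At the endpoint, measure free and cell-associated beads in lavage, along with beads retained in tissue. Include a mouse without beads to set the background, since alveolar macrophages are strongly autofluorescent.

7. Compare groups using coded samples and one value per mouse for each outcome. Repeated readings from one lung are not independent replicates.

When depletion is confirmed and neither delivery nor neutrophil influx explains the difference, attribute the change in bead handling to alveolar macrophage loss. State the degree of depletion beside the result, because surviving macrophages will still capture some beads.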